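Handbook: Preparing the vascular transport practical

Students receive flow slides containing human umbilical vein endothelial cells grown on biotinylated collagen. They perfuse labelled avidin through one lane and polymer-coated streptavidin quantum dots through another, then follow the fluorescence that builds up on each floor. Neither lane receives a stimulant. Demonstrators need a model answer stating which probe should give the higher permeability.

1. Write "probably the dots." They seem to travel through the broad cell bodies, whereas the smaller, albumin-sized avidin is confined to narrow junctions.
2. Give credit for identifying pathways first, because "smaller crosses faster" holds only within one pathway.
3. Offer fourfold as a tentative difference and rehearse the practical beforehand, since an estimate from rat cells may not transfer to human cells.
4. Have students look for dot fluorescence spread across cells but missing at nuclei. Include a biotin-free lane, because uptake alone can mimic crossing and leaves the permeability only apparent.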